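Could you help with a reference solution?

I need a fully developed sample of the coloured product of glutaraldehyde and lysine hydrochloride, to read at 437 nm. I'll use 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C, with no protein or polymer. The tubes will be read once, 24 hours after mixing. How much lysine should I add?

Light scattering by gel particles is the usual concern, but you have no protein or polymer to gel.

The natural choice is a generous excess, and driving a step hard can sometimes reduce its return. Overnight hot lysis of blood spots, for instance, can make scarce malaria DNA undetectable, for unknown reasons.

Lysine's penalty needs an early deadline to matter. At 200 mM it colours glutaraldehyde more slowly than at 50 or even 20 mM, probably because of accompanying salt, so a brief quench calls for a concentration series and salt control.

You are waiting a whole day, and by then 100–200 mM all reach the same endpoint under your conditions. Use the ordinary excess: adjust the stock to pH 7.0, add it to 200 mM, and read against a blank tomorrow.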